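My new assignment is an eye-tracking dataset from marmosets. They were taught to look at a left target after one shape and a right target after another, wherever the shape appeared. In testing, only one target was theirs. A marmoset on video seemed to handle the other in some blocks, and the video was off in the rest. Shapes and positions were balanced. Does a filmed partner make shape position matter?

I need to know whether they ever hold fixation. Looking to the remaining target every time scores 50% on both compatible and incompatible trials, forcing a zero that would make any video effect seem social. I will compare each animal's target-look rates on go and no-go trials in each condition. If both are near one, I will reward selective withholding with central shapes until it is reliable, then retest. The effect may then emerge without the video. Reports from other labs conflict, so I must test that here.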